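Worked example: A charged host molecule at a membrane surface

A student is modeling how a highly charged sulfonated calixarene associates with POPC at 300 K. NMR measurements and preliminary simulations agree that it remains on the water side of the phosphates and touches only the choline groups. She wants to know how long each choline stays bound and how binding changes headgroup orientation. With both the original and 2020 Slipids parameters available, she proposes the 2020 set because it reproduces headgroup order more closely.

Her choice is sound, because a lipid model should be judged on the segments that the solute touches. The 2020 set calls for caution when a molecule lies near the POPC esters, since it worsens upper sn-1 order and places both esters at one depth without altering the area. This calixarene touches only choline, and neither of her measurements uses the esters as a reference. She can therefore take advantage of the improved headgroup.

She first equilibrates a pure bilayer with Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm. As routine validation, she compares area, thickness and headgroup order with experiment. Order is given by S = ⟨3cos²θ − 1⟩/2, in which θ is the angle a C–H bond makes with the normal.

She then adds the calixarene and counterions, and measures contact lifetimes over many binding events in independent runs. For orientation, she compares the tilt of the phosphorus-to-nitrogen vector in bound and free lipids. Her report names the release and notes that its chain weakness lies outside the binding region.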